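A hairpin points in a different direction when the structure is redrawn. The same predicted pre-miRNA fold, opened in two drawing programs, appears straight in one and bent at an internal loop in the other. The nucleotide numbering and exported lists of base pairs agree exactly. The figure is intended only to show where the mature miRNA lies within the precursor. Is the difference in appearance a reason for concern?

No. Identical numbering and base pairs mean that both programs are showing the same secondary structure. Each uses its own layout rules to place helices around a loop, so the bend says nothing about the molecule's shape in three dimensions.

Use whichever drawing makes the mature miRNA easiest to see, which is usually the straight one. Color the mature sequence, label the 5′ and 3′ ends, and mark the Dicer cleavage sites if you know them. In the legend, call the structure predicted and name the folding and drawing programs. Exporting as SVG or PDF will let you adjust the labels later without redrawing.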